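Can two cultures in similar surroundings behave differently because of how they got there? The yeast gene switch ADH2 is strongly active in cells grown on ethanol. Yet it is weak in cells that exhaust the glucose in minimal medium and then turn to their own ethanol, possibly because protein synthesis is limited by then.

Yeast also responds to the metabolic inhibitor azide according to its past. Added straight to a growing culture, azide sharply slows particles inside the cells, probably by acidifying them. After a sugar-free wash, the same dose does much less, for unknown reasons. In both cases, describing the final conditions leaves out something decisive.

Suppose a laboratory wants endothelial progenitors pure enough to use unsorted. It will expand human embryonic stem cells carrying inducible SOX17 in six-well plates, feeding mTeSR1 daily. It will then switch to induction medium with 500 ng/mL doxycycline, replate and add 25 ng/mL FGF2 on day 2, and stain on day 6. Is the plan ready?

Here too, the care goes into the last stage, although cells bring their earlier condition along. Induction corresponds to the ethanol or azide, and routine feeding to the glucose or wash that came first. Yeast cannot tell us which feed is best, but this plan is known to risk a mixed harvest, roughly 50–65% CD31+CD34+.

Change the maintenance medium before running it. Growth in albumin-free E8 can bring purity to about 90%, although the evidence comes from one line and the cause is unknown. Unlike the yeast's brief wash, this preparation takes several passages. Start with three, since no minimum is established. For a new line, induce an mTeSR1 culture alongside, and compare CD31/CD34 co-staining on the same day.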